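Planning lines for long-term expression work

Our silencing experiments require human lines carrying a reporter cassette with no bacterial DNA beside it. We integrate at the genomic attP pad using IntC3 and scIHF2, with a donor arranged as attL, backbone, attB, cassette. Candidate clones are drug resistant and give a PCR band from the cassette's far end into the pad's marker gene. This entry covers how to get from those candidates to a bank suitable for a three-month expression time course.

Most people would bank the PCR-positive clones, assuming that attL and attB had recombined and discarded the backbone. However, IntC3 favors joining genomic attP to donor attL, which brings in the whole plasmid and produces that same band.

1. Map the donor opened at attL, because this is the likeliest product: pad promoter, attP, backbone, attB, cassette, attL, pad marker.
2. Amplify from the pad promoter into the backbone, because this reveals the bacterial DNA that the existing assay overlooks.
3. Run promoter-to-cassette and backbone-to-marker reactions too. Both work after whole-plasmid attB entry, whereas only the first works after a backbone-free circle inserts. Support for the attL preference is limited, so every route needs checking.
4. Subclone, sequence both junctions, and check internal order by PCR and copy number by Southern blot, because mixed clones and extra copies would confound the time course.
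5. If backbone remains, plan a separate Cre or Flp excision, rebuilding the donor with flanking recognition sites if necessary. Bank only after verifying removal, because bacterial DNA can itself promote silencing.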